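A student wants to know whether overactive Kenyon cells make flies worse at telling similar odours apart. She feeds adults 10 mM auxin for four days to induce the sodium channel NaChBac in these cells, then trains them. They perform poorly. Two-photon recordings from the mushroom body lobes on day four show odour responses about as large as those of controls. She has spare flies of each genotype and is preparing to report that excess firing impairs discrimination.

**1. Do the lobe responses show that these cells are firing?**

No. After several days of NaChBac expression, axonal and dendritic calcium can return to normal while Kenyon cells barely spike. Slow depolarisations probably still open calcium channels, with local compensation increasing the influx, although that explanation is inferred. Cutting induction to two days would not rescue her design, because firing is already suppressed by then.

**2. What should she measure?**

The deciding measurement is spike rate against injected current on day four, when she tests behaviour.

She should make somatic whole-cell recordings in vivo from about ten cells per group, with auxin-fed flies lacking the channel as controls. Holding near −60 mV, she applies one-second steps from −40 to +100 pA in 10 pA increments, adjusting the range until controls fire reliably. She counts only fast, narrow spikes, checking these small events by eye, and scores plateaus longer than 100 ms separately. She then compares the curves, peak rates and input resistances.

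To confirm that the channel works, she steps from −100 mV to voltages up to +30 mV in voltage clamp. She applies a 50 ms moving median, subtracts the current in the last 100 ms and takes the inward peak in the first 100 ms. She should expect a few hundred picoamperes, with almost none in controls. Recordings below 0.8 GΩ can conceal this current, so she analyses with and without them.

If she cannot patch, she should image odour responses in cell bodies, averaging ΔF/F over every soma without a response threshold.

**3. Which outcome would support her claim?**

She needs more spikes at the same current. Fewer spikes mean suppression, whatever the lobes show, and unchanged input resistance argues against blaming leaky recordings. She would then need another activator, validated in the same way. NaChBac does excite some other neurons, so her verdict would apply only to these cells under these conditions.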